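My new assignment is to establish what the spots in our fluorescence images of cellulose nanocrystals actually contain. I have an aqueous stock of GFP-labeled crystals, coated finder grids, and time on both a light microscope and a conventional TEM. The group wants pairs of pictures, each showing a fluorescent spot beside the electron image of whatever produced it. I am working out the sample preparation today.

Each pair comes from one grid at two moments. Light goes first, while the GFP is hydrated and undamaged by electrons, and TEM follows after the water has gone. In between, the shrinking liquid can sweep loose crystals together. Reference beads won't rescue me, because the crystals travel independently, and starting with a dry grid would leave little signal.

So my main task is to stop that travel, and I'll use gelatin, which keeps crystals dispersed and fluorescent without hiding them from the electron beam. Equal masses of 0.002 mg/mL crystals and 2% gelatin give me the 1% I need. The mixture gets 15 minutes at 45 °C and cools to room temperature. Then 5 µL sits on the grid for 2 minutes before blotting. I'll map the fluorescence without delay, allow drying, and add no more liquid before TEM.

Residual movement hasn't been quantified, so I must compare the surrounding spots in every pair. Good matches can show that single crystals are detectable, though they won't tell me what fraction I detect.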